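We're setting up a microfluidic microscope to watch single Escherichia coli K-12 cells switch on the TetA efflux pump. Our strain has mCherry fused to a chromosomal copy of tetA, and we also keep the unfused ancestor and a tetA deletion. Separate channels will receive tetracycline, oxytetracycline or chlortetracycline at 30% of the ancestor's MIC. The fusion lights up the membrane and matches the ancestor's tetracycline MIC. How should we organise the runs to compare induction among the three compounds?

Start by finding out how well the fusion protects against each compound. Membrane fluorescence shows that the pump reaches the right place, and the matching MIC shows that it handles tetracycline. Neither establishes its performance on the other two. Tagging can leave one resistance untouched while lowering a closely related one severalfold. With a fourfold drop, your planned dose would exceed the fusion's MIC, and dim, arrested cells could be mistaken for a poor response. There is too little evidence to predict this for your construct, so check it directly.

1. Grow ancestor, fusion and deletion side by side against all three compounds, in your imaging medium and at your imaging temperature. Use fresh drug solutions in twofold dilutions, from the deletion's MIC up to double the ancestor's. To save wells, centre the fusion's series near a quarter of the ancestor's MIC and go down to at least one thirty-second.

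2. Work out two numbers per compound. The ancestor's MIC over the fusion's gives the cost of mCherry. The fusion's MIC over the deletion's gives the protection it still supplies. Repeat any one-well difference before trusting it.

3. Keep the fusion if it stands well above the deletion on all three, even if it falls short of the ancestor. Change the linker, tag or tag position if it comes close to the deletion, or if you need native efflux activity.

4. Set channel concentrations from the fusion's own MICs. Pilot a broad series for each compound, recording elongation rate alongside fluorescence, and find where cells induce while still growing well. Blot a few matching cultures to confirm that the signal tracks intact fusion protein.

5. Use the fusion as the reference for any mutants you make in it, and publish its cost for each compound.

6. If you want to describe the native dose response, measure tetA transcripts in the ancestor too. A weaker pump leaves more drug inside the cell and may shift the curve.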